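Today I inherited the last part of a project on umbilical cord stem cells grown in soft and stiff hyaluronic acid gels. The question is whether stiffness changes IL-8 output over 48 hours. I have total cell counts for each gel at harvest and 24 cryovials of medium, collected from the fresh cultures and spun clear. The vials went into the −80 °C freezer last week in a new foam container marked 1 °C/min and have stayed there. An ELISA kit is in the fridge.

The new container makes me pause briefly. Had the gels been frozen in it and then cultured, I would want a measured cooling curve, because overly fast cooling may depress secretion even when next-day viability looks excellent.

But these vials hold only medium. The cells released their IL-8 without ever being frozen, so freezing injury cannot have influenced how much they made. An ordinary ELISA will answer the question.

My plan is to thaw all the vials once on ice, mix them gently, and run duplicates with soft and stiff samples interspersed on one plate. I need a standard curve, a blank of unused culture medium, and dilutions that put the readings within range. For each gel, I will subtract the background, correct for dilution and multiply by the collected volume to get the amount of IL-8. Dividing by the harvest count gives output per cell over the collection period. Then I can compare the two stiffnesses, averaging duplicate wells so that each gel contributes one value.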